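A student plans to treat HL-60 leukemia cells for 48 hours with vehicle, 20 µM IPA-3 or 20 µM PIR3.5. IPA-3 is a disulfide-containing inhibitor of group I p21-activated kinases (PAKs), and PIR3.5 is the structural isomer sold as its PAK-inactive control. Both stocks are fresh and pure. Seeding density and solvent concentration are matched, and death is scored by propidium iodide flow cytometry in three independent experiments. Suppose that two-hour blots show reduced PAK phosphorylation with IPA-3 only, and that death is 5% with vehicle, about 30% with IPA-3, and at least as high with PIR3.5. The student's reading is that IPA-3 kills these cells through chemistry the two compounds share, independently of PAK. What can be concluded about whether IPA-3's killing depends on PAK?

If the student is right that shared chemistry does the killing, both compounds should kill while only IPA-3 lowers PAK phosphorylation. That matches your results, and it is chemically plausible, since both are disulfides that could disturb cellular thiols.

Now suppose that IPA-3 kills through PAK. You would get the same results if PIR3.5 had a toxicity of its own. Rearranging a molecule can change its uptake, its rate of reduction, the products released and the proteins it modifies. Being inactive against PAK does not make PIR3.5 identical to IPA-3 in every other respect, so its 30% or more cannot simply be subtracted from IPA-3's 30%.

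Do your other facts separate these possibilities? Fresh, pure stocks, matched conditions and replication make the death credible, but do not identify its cause. Propidium iodide reports membrane failure however it arises, so similar percentages need not mean similar mechanisms. The blots support early PAK inhibition by IPA-3 without linking it to death at 48 hours. Even taking PIR3.5 as PAK-inactive throughout, you learn only that PIR3.5 can kill without inhibiting PAK.

What would separate them is preserving PAK activity while IPA-3 is present. Killing through PAK should then fall, whereas PAK-independent killing should persist. Because IPA-3 blocks activation and works poorly on already active kinase, a constitutively active form of the relevant PAK offers a way to test this. You would need to verify that its signalling survives treatment, and include PIR3.5 to reveal any general protection against death.

For now, report that both compounds kill HL-60 cells and that the PAK dependence of IPA-3's killing is unresolved. The toxic control prevents you from attributing the death to PAK, but it does not establish the student's claim of independence.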